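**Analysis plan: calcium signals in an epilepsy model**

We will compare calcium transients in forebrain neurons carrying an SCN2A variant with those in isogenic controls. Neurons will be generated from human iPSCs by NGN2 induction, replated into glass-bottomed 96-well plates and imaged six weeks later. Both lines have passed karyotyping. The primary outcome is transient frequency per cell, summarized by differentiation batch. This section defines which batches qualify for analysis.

The usual approach plates directly into Neurobasal Plus/B27 Plus and accepts any active culture, but such early exposure gives even forebrain-patterned neurons a posterior character without silencing them. Imaging would not flag this.

Eligible batches will therefore have spent seven days after replating in ordinary Neurobasal with vitamin A-free B27 before receiving Plus. They must also have finished six days of BMP, MEK and WNT inhibition ahead of doxycycline. Because support for this schedule comes from one laboratory, day-14 sister wells must show mostly FOXG1-positive and TBR1-positive cells, with little HOXA1 expression.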